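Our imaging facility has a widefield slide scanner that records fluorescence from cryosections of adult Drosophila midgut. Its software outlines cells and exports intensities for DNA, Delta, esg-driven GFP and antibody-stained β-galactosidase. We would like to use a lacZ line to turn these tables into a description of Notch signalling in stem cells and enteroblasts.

Write each exported intensity as I = B + S + R, where B is background, S is spillover and R is the cell's own reporter signal.

R depends on the regulatory DNA driving lacZ. With the customary Su(H)GBE-lacZ, it is large in enteroblasts but effectively zero in stem cells, despite their low Notch activity. A longer scan mainly collects more B and S. It follows that you need E(spl)mβ-lacZ, for which R is generally detectable in stem cells and much greater in enteroblasts.

Next, estimate B as the median of matching cells in reporter-free sections, classifying by Delta and GFP. Reduce S by shrinking the outlines and examining stem cells without bright neighbours. Then I − B approximates R, which you should plot continuously.

Finally, if R depends on Notch, adult-restricted Notch RNAi must bring stem cell values close to B. Test this at matched temperature and reporter dosage.

Nothing here makes R proportional to activity. The reporter evidence is qualitative, so use pilot sections to check that your scanner resolves the weak signal.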